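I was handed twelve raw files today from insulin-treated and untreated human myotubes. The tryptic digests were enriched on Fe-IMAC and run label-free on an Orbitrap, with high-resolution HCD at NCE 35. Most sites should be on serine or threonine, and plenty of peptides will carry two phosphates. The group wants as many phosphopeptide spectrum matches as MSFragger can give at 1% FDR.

The usual first move is variable phosphorylation, perhaps with labile offsets added for safety. But at NCE 35 most phosphates fall off, so intact-phosphate candidates contribute little. That hybrid would only keep pace near NCE 25. Here, offsets alone should give roughly 15% more matches.

I'll delete variable phosphate, enable labile mode and enter offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with delta mass localization and a −18.01056 fragment remainder. The summed offsets cover my doubly phosphorylated peptides. Margins vary, so I'll also search one file as a hybrid.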